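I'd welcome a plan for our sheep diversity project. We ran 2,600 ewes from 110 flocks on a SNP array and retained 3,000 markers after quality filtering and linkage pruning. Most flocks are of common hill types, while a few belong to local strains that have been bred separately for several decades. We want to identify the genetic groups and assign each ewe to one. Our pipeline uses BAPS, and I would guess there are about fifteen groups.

Begin with the flocks, and budget for ewe-level runs with a maximum K in the hundreds. A maximum of 30 sounds generous for fifteen groups, but it also restricts the partition from which BAPS starts. Your local strains are small and probably only mildly diverged, so they could be lumped with hill sheep at the start and remain there in run after run. This is a property of the search, and it applies to SNPs as it does to microsatellites.

First, freeze one set of ewes, markers and model settings. Cluster with flocks as the units, trying ten runs at a maximum of 30. Having only 110 units makes good solutions much easier to find.

Second, save the winning partition and its log marginal likelihood, F. Grouping flocks also groups ewes, and the score involves no simulation error, so the best ewe partition must score at least F.

Third, cluster the ewes in replicate and call their best score E. Given a uniform prior, the odds for that partition over the flock one are exp(E − F). Whenever E is below F, the search is unfinished, however repeatable it looks.

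Fourth, take the maximum through 100, 300, 500, 800 and higher if needed, using several computers. Carry on until E ≥ F and E no longer improves. Do not settle for a plateau under F. There is no validated maximum for your panel, so plot E against the maximum to judge it.

Fifth, if your build allows it, give the saved flock partition to the ewe-level search as its starting point. Bought-in ewes can then move without the strains having to be rediscovered.

Finally, choose the highest score overall, compare assignments between the routes, and only afterwards fit admixture. Report E, F and all the maxima.

Heavily traded flocks make F a weak standard, in which case lean on the fourth step. Exceeding F cannot prove that nothing better exists. Consult pedigrees too, since one ram's daughters can form a convincing cluster.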